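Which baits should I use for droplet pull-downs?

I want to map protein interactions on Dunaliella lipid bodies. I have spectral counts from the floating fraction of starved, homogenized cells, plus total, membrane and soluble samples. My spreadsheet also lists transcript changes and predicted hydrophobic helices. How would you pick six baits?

Sort by abundance in the floating fraction: divide counts by length, normalize to each sample's sum, and average replicates. After dropping obvious contaminants, take reproducible proteins from the top, including a few unenriched ones. Real coat proteins can look flat against all three controls, so filtering on ratios could cost you good baits. If droplets stain intact and your known coat protein is abundant, keep the prep, and don't calibrate on that protein's ratio. Don't let transcripts or helices overrule abundance either. Evidence here is slim, so confirm each bait against a lipid stain first.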